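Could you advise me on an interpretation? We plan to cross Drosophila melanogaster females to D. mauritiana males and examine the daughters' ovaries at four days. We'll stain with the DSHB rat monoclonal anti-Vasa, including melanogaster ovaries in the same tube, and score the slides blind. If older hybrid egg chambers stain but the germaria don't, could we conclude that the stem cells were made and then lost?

Most people would ask whether the stain had failed, but the ovaries sharing that tube will tell you.

I'm more concerned that you would be inferring absence with one reagent where the target has two forms. Any form that escapes recognition gets recorded as a loss. People who count RNA–DNA hybrids by digesting them with RNase H meet this problem: some survive, probably protected by a very stable fold in the displaced DNA strand, and are left out of the total.

Your equivalent of the survivors would be germ cells containing only mauritiana Vasa. If the antibody misses them, a switch between alleles during development would look just like an exhausted stem cell supply.

I can only suspect that for your cross, but there is a close precedent. This monoclonal doesn't detect simulans Vasa, and melanogaster–simulans hybrids show only that protein from germarium through stage 3. Their occupied germaria can look empty while older chambers stain. So test the monoclonal on pure mauritiana, and score the hybrids with an antibody that stains germaria of both parents. Look for spectrosomes at the niche with alpha-spectrin, too. Until then, report only that the monoclonal detected no Vasa in the germaria.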